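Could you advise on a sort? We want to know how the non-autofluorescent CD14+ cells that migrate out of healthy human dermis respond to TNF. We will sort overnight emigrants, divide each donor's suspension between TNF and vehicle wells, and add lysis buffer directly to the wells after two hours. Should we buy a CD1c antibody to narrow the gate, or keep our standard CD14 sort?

Working with emigrants raises the question of whether your two samples contain the same kinds of cell. If collection favours different members in each, their standing differences get reported as a response.

That can happen when digests are compared with emigrants. CD14+CD1c− macrophages stay in the dermis while CD14+CD1c+ dendritic cells leave, so that design needs double positives sorted from both. Labs' findings vary, and anyone using it should check the leftover tissue.

It requires a selective step that differs between samples, however, and you have none. Migration is over before you divide the suspension, and lysis in the well captures stuck and floating cells alike. Keep the standard sort, mix well, plate equal numbers, and analyse TNF against vehicle within each donor.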